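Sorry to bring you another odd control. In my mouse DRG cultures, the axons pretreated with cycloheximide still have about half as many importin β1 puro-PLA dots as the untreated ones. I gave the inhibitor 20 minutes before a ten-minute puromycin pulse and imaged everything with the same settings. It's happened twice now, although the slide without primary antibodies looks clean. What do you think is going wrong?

Probably nothing is wrong with your assay. Cycloheximide stalls elongation, but stalled ribosomes can still attach puromycin to their nascent chains, so it often suppresses the signal only partly.

Switch to anisomycin, which blocks that reaction directly, at 40 µM for 30 minutes beforehand and throughout the pulse. Run a no-puromycin coverslip with both primaries alongside, since omitting the primaries only tests the detection reagents.

- If both are nearly blank, cycloheximide was the issue and you can carry on.
- If dots persist without puromycin, you have antibody background. Test each primary alone with both probes, then titrate down the culprit.
- If dots persist only with puromycin, try fresh anisomycin, or run the ribosomes off with 2 µg/ml harringtonine for 30 minutes first.

A spare coverslip stained for puromycin alone will confirm that the inhibitor worked.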